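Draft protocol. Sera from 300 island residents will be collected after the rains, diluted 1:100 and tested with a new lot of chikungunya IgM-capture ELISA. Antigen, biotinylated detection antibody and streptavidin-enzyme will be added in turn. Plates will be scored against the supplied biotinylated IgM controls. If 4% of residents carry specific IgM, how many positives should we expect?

Comments. The forecast relies on sensitivity, which a control that joins the process near its end cannot establish. Earlier failures suppress the samples and leave that control untouched.

These controls bind streptavidin whether or not the antigen and detection antibody work. Ignoring false positives, expect about twelve multiplied by the sensitivity: nearly twelve with a good lot, and zero with a failed one. Both would pass, and zero would wrongly suggest that the island had been spared. Negatives need evidence that the entire chain worked.

1. Screen the lot with 8 to 10 known negative, weak and strong sera.
2. Add an independently confirmed, weak chikungunya IgM serum and a negative serum to every run.
3. Count negatives only from runs in which that weak serum reads positive, and repeat the others before calculating prevalence.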